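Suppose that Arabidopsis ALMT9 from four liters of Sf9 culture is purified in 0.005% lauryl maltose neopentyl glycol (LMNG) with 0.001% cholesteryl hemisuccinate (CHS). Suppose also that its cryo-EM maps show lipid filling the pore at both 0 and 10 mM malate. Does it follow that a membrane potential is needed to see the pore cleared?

A map averages whatever its particles carry. Here they carry CHS succinate in the entry and exit malate sites, even at 10 mM malate. Thus neither map shows those sites filled by malate, and their agreement cannot establish a need for voltage.

It follows that CHS must be excluded throughout: solubilize in 2% dodecyl maltoside, then move into 0.005% LMNG with 10 mM malate. Unplugged classes then become recoverable, but plugged particles still dominate the average and can share their backbone. So expand by symmetry, classify repeatedly without alignment, and select on pore and fenestration density.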